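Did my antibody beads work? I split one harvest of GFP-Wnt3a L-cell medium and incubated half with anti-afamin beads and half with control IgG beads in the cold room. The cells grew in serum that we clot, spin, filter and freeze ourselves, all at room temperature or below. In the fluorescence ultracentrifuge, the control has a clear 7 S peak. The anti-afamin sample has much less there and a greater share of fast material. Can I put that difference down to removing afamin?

Yes, that is the straightforward reading, and it fits your experiment.

A weak 7 S peak has another explanation when cells are grown in serum inactivated at 56 °C. Such serum forms less Wnt3a–afamin complex, so the medium can resemble a depleted sample before any beads touch it. Your serum was prepared at room temperature or below, and your IgG control retains the peak. That concern does not apply, and you need no heating series.

Finish the analysis as usual. Correct both distributions to s20,w and subtract the background from nonexpressing cells. Integrate the region around 7.0 S and the faster region that includes the 9.6 S peak, then divide each area by the sample's total. Keep the absolute areas too, since removing one species raises the share of the others. An afamin immunoblot will show how complete the depletion was.

Expect about half the signal to sediment fast even in your IgG control. Those assemblies are a normal form of secreted Wnt3a and appear to retain activity.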